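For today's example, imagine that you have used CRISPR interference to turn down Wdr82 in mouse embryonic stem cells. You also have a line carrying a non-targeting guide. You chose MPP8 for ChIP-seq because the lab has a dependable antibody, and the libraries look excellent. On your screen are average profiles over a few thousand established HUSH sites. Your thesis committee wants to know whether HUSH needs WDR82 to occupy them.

A ChIP signal adds up every bound copy of a protein, whatever company that protein keeps. MPP8 works in HUSH, but it also associates with KRAB zinc finger proteins and TRIM28. In these cells, expect a large minority of its sites to have no TASOR, the subunit that defines HUSH.

You might say that you picked established targets. But an IAPEz element can host both complexes, so HUSH can leave while total MPP8 goes up. Replicates and spike-ins will simply make you more confident of that rise.

So first, and above all, profile TASOR next to MPP8 in both the control and the knockdown. Use an endogenous tag, because TASOR antibodies are unreliable.

Second, sort your control peaks into those with both proteins and those with MPP8 only. H3K9me3 can't do this sorting for you. Over half of TASOR peaks lack it, and plenty of MPP8-only peaks have it.

Third, break the targets down by TRIM28 binding, then by repeat family and H3K9me3. If MPP8 falls at LINE-1 and rises at LTRs, your overall average could be flat.

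Fourth, take log2 of normalized knockdown signal over control signal, for each protein in each class. TASOR answers your committee. Where it falls and MPP8 rises, you say that HUSH was lost and independent MPP8 binding increased.

Fifth, look at the MPP8-only sites. They had no detectable HUSH, so a matching gain where TRIM28 sits suggests something outside the complex.

Finally, do immunoblots and co-immunoprecipitation. Preserved subunits that still associate support a targeting defect. Then check LINE-1 ORF1 protein to see whether silencing has failed.

Remember that this picture rests on one cell type, and that freed MPP8 migrating to TRIM28 is still a hypothesis. Where TRIM28 is absent and you see both subunits move together, MPP8 remains a reasonable stand-in.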